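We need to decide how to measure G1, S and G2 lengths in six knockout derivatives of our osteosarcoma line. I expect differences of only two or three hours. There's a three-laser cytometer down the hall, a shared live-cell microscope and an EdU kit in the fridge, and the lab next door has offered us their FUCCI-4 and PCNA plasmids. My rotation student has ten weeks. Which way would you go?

I'd use EdU and the cytometer. Making and validating seven reporter lines, including the parent, could consume most of the rotation.

Pulse exponentially growing cells with 10 micromolar EdU for 30 minutes, stain for DNA and phospho-histone H3, and collect 20,000 singlets. Measure doubling times in parallel, then convert fractions to hours, correcting for the excess of young cells in a growing culture. Fractions alone can't tell you which phase changed.

Because two hours is close to the error of that estimate, add a continuous EdU time course, sampling every two hours to twelve hours, plus a few points out to 30. The time until half the mitoses are labeled estimates G2, the rise in labeled cells checks S, and the plateau reveals noncycling cells that would inflate G1. Use about 1 micromolar to limit toxicity.

Allow two weeks for a parental pilot, five for three or four independent repeats, and three for analysis and follow-up. Match densities, include the control every time and order more EdU reagents now.

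Imaging is better if the knockouts die or arrest often, or if you need single-cell variability. In that case, put PCNA into the control and the best one or two knockouts and film every ten minutes. It marks both S boundaries in one channel, making it simpler than FUCCI-4.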